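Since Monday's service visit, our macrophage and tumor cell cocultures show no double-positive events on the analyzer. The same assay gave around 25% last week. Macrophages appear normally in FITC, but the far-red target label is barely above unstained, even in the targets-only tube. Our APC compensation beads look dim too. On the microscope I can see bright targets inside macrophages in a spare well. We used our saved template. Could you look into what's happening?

This looks like a problem with the analyzer's red laser or its detection path. Dim APC beads put the fault outside your coculture, and the microscope shows that labeling and uptake are working.

My first suspect is the red laser delay or alignment after servicing, followed by a laser left disabled or at low power. Next is a swapped or badly seated filter, usually around 660/20 for APC. Finally, your template may have loaded voltages or a configuration that no longer suit the instrument.

Run the instrument's QC beads and compare the report with last week's, then view APC beads in a new experiment with compensation off. If all red-excited channels are dim, have the facility check the laser and rerun delay calibration. If only APC is dim, inspect its filter and mirror. If QC passes and the fresh experiment looks right, rebuild your template. Persistent QC failure means calling the engineer back with both reports. Don't simply raise the voltage, because that won't recover lost separation.

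Meanwhile, use another cytometer or score uptake by microscopy. Samples can be fixed in 1 to 2% paraformaldehyde for 15 minutes, washed and kept cold and dark for a few days. Once it's repaired, redo compensation, confirm that targets alone are bright and repeat any runs made since Monday.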